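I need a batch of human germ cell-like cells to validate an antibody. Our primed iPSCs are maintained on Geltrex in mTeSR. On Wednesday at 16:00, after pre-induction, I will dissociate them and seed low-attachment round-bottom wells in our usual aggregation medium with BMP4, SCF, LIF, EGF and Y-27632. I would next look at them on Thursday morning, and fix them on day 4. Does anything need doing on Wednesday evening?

You can leave the plate until Thursday.

An evening visit would matter if you were relying on a Geltrex overlay to induce attached cells without added BMP4. Those cultures depend on amnion-like cells arising and signalling to their neighbours. They need 4% Geltrex about 2 hours after seeding, with the ROCK inhibitor retained until hour 24, because a next-day overlay gives epiblast-like or amniotic cysts without germ cell-like cells.

Your cells will be aggregating in medium that already contains BMP4. They receive the inducing signal directly, so that timing rule does not apply. Having grown on Geltrex beforehand does not change this.

Seed at 16:00 with your usual cell number and cytokine concentrations, and handle Y-27632 as your established protocol specifies. In the morning, check that aggregates have formed, and then carry on to day 4. Identify the germ cell-like cells by co-staining TFAP2C, SOX17 and NANOG, since SOX17 alone could indicate endoderm. You can then judge the new antibody against that population.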